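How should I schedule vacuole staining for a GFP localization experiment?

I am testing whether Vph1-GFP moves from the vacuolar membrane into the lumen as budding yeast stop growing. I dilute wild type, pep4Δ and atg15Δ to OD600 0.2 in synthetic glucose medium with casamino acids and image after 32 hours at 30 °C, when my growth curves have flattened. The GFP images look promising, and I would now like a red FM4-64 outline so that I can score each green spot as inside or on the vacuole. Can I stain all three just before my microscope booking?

The usual recipe is a brief pulse and a 30 minute chase for every strain, but that timing belongs to log phase. FM4-64 enters at the plasma membrane and passes through endosomes, and in early stationary phase this journey is much slower. Allow about 3 hours for wild type. Your two mutants are slower still and often retain surface and punctate dye at 3 hours, so you could end up scoring GFP against structures that are not vacuoles.

The most important job is to find a chase for each strain.

1. Keep imaging at hour 32 and count backwards, so that wild type is pulsed at about hour 29.
2. Prepare cell-free spent medium from each culture for its pulse, washes and chase. This is a precaution, since fresh medium can inhibit the protein internalization you want to see.
3. Pulse with 2 µM FM4-64 for 5 minutes, wash out the dye and chase at 30 °C.
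4. In a pilot, try 3, 4 and 5 hours for the mutants. Count the fraction of cells with a clear rim that matches the vacuole in transmitted light, and the fraction with surface dye or puncta.
5. Take the shortest chase that reliably identifies the vacuole in each strain.
6. Stagger the pulses to finish at the same culture age, because protein turnover continues throughout. Include wild type at the longer chase as a control.
7. If a mutant never labels cleanly, locate its vacuoles by transmitted light or a validated independent marker, and report the incompletely labelled fraction. Many integral membrane markers enter the lumen at this stage.

The evidence for these delays is limited and qualitative, and their cause is unknown. Three hours is a working value, and neither extra time nor extra dye is known to fix the mutants, so let your pilot decide.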